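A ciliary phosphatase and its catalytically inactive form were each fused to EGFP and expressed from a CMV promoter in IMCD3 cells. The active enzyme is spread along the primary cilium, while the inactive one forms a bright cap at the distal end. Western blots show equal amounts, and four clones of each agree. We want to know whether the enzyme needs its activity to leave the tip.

Consider what sets the brightness of that cap. If protein arrives at rate J and leaves with rate constant k, the steady amount is J/k. Losing activity might lower k directly. But suppose it only raises J a little, because the active enzyme limits its own delivery. EGFP self-associates weakly, so the extra concentration could make fusions stick together, lowering k and concentrating them further.

The tag would then act only on the mutant, and its effect would not cancel against wild type. Blots measure whole-cell amounts, and every clone carries EGFP, so neither separates these explanations. The tag itself must vary.

Rebuild both proteins with an unrelated monomer such as mCherry, preserving promoter, linker and fusion position. Confirm wild-type activity, then image all four at similar expression. From mean intensities, calculate R = (tip − background)/(shaft − background).

If mutant R exceeds wild-type R beyond clonal variation under both tags, investigate transport. If only EGFP gives the difference, suspect an artifact and settle it by immunostaining untagged mutant. Self-association is only a proposed cause, but the test does not depend on it.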